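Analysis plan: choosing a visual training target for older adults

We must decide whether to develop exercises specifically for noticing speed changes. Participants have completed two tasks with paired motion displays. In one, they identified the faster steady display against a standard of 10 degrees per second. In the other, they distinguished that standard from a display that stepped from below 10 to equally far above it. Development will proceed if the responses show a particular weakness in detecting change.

The decision will rest on (v_end − 10)/10 compared with (v_test − 10)/10, each fitted per participant and read at 75% correct. Participants can succeed by comparing final speeds, which differ by half the step. Using the full step would make equal sensitivity look about 1.4 to 2 times worse, or more if divided by starting speed, and could prompt training for a nonexistent weakness. We will proceed only if the 95% confidence interval for the mean within-participant ratio, change over steady, lies above 1. Full-step thresholds will be labelled secondary.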